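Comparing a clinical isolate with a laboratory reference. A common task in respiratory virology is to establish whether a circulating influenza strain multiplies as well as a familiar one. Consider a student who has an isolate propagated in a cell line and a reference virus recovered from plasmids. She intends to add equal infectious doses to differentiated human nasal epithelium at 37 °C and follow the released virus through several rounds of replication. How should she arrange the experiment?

Run the comparison at three multiplicities of infection (MOIs), namely 0.001, 0.01 and 0.1 TCID50 per cell, and anchor it at the lowest. The conventional choice of 0.01 alone can mislead. In this tissue, a passaged isolate can grow as well as a rescued virus at 0.001 and yet fall below it at both higher doses. Its curves become flatter, whereas the rescued virus attains similar titers across the range. The loss presumably reflects the contents of the isolate's stock.

To set up the series, count the cells on a representative insert and apply the formula:

Inoculum in TCID50 = MOI × cells per insert.

An insert of 200,000 cells, for example, takes 200, 2,000 or 20,000 TCID50. Allow three inserts for every combination of virus and dose, collect apical washes on a common schedule, and titrate them.

Read the results in two stages. First superimpose the three curves belonging to each virus, which makes flattening easy to see. Then compare the viruses with each other, beginning at 0.001. This establishes whether a difference depends on dose. It does not establish what produces the difference.

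A deficit that appears only at a higher dose calls for a further control before it is assigned to strain or preparation. Obtain an independently prepared stock of the isolate and confirm that the sequences match. Test the two stocks side by side at 0.001 and at the dose concerned, again with three inserts each. When the original lags only at the higher dose, either replace it or confine the work to 0.001. Any claim about defective interfering particles additionally requires an assay for defective genomes. When the stocks agree at both doses and neither curve flattens, the higher dose is suitable for routine use.

With other isolates, tissues or temperatures, including 0.001 is an inexpensive safeguard, although the two-stock control should precede any costly replacement or repetition. Single-cycle experiments require a high MOI, and their stocks are compared directly at that dose. This student's question concerns multicycle growth, so she should run the full series and judge the strains at 0.001.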